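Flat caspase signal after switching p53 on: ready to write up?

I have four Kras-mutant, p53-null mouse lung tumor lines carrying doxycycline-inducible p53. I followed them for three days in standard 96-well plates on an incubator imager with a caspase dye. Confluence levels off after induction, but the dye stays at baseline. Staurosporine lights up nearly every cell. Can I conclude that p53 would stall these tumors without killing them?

Best answer: Not yet. Lines like yours can merely arrest on plastic, yet both arrest and undergo apoptosis in Matrigel and in mice. Staurosporine shows that your dye works, but cannot tell you whether a monolayer permits killing by p53.

Move the main experiment into 3D, keeping your plates for comparison. Suspend cells in cold Matrigel and medium at 3:2, set at 37°C, and cover with medium. After about 48 hours, add doxycycline or vehicle, including cells without the construct in both formats.

After 72 hours of induction, stain with calcein AM and ethidium homodimer. Leave the gels intact, because extraction can lose dead cells. Count dead / (live + dead) through several focal planes, borrowing a confocal if necessary. Stain parallel gels for cleaved caspase-3, and pulse others with EdU to measure arrest.

Call it apoptosis if both death measures exceed vehicle in the same format and death extends beyond the centers of large colonies. Support comes from one mouse model and other labs report mixed results, so check whether your formats differ and show both.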